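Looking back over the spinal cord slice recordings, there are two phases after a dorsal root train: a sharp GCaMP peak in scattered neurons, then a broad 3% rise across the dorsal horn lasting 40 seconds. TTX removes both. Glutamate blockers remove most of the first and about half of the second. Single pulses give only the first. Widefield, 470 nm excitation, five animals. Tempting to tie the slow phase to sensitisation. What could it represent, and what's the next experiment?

My first suspect is flavoprotein autofluorescence. It is excited at 470 nm, and trains evoke broad, slow rises of about this size in the dorsal horn. Your pharmacology fits that as well as it fits calcium, since metabolism follows activity.

Run the same trains in GCaMP-negative slices from about three animals at identical settings. Compare absolute intensity changes, because different resting brightness makes ΔF/F misleading. Then work through the possibilities:

1. If the slow phase persists at a similar size, it is probably metabolic. Subtract the average control response cautiously, or move to a red indicator such as jRGECO1a.
2. If it needs GCaMP, consider sustained calcium in neuropil, or astrocytes if your driver allows. Two-photon imaging should localise it. Substance P could explain the portion resistant to glutamate blockers, so try an NK1 antagonist.
3. Swelling can also change light scattering, with or without GCaMP. Record transmitted light above 700 nm and look for a matching time course.

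I wouldn't call it sensitisation yet, since needing a train may simply reflect summation. For that, show that responses to single C-fibre-strength test pulses remain enhanced for at least 30 minutes after conditioning, compared with unconditioned slices, and that 50 µM D-AP5 during the train prevents it. Then ask whether the slow phase predicts the enhancement.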